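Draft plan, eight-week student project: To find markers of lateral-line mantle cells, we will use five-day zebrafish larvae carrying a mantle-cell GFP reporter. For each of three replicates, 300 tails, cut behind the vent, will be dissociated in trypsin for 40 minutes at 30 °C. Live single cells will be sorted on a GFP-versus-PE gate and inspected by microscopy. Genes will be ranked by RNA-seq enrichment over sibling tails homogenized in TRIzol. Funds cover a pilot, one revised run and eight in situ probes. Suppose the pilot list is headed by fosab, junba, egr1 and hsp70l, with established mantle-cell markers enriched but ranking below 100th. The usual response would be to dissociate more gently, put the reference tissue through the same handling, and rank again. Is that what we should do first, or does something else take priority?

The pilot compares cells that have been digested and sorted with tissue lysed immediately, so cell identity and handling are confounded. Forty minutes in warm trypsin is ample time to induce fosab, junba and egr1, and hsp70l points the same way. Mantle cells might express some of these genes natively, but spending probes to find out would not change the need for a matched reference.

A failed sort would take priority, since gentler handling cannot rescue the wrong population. Enrichment of established markers shows that mantle cells are present, but neither that nor gating and inspection excludes a minority of other fluorescent cells. What matters is which tissues could contribute them and whether their products appear in the list. Tails cut behind the vent contain no gut or pancreas, with their abundant specialized transcripts. Pigment cells and muscle remain, but the leading genes are characteristic of neither. They form a general stress program, which the unequal handling already explains.

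Deleting familiar stress genes would be cheap, but could leave less familiar induced transcripts to consume the eight probes. Matching the reference cancels the shared response, while gentler treatment also reduces any response peculiar to mantle cells, so the two changes belong together.

Nothing here takes priority over the usual response. Use the revised run for a shorter or colder dissociation, after confirming on spare tails that it releases enough live GFP-positive cells. In each of the three replicates, take live GFP-negative cells from the same suspension as the reference, then rank again and choose the probes. Confidence is high that this addresses the main problem, and the planned in situs will show where each candidate is expressed.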